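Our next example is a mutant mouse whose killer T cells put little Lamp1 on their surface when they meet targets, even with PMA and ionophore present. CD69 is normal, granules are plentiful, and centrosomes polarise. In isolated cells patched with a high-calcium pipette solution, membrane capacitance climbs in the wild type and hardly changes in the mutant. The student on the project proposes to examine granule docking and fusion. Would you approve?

I would. With only the coculture result, we'd have to test adhesion first, because those drugs skip TCR signalling and leave the need for integrin contact in place. But look at the patch recording. Calcium went straight into a lone cell, with no target to hold, and exocytosis still failed. A weak grip on targets cannot account for that.

So she should count docked granules by electron microscopy and watch fusion directly. Results on contact dependence differ from lab to lab, so have her confirm along the way that her lone wild-type cells release true lytic granules.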